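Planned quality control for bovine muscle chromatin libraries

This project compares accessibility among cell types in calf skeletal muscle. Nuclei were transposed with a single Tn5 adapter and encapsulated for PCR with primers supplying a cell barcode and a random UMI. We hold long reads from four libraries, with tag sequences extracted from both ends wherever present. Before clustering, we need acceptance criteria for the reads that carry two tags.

In libraries built this way, both ends usually bear the same UMI, apparently because a strand loops back and templates a copy of its own tag. Treating the ends as independent would misclassify these sound molecules as artifacts.

We will therefore accept reads with compatible cell barcodes whether or not their UMIs agree. With one tag reverse-complemented, UMIs will be combined into an error-corrected consensus only below an edit-distance threshold that excludes nearly all within-cell shuffled pairs. We provisionally expect about 80% agreement. Support for that level is limited to one platform, so we will determine it per library.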